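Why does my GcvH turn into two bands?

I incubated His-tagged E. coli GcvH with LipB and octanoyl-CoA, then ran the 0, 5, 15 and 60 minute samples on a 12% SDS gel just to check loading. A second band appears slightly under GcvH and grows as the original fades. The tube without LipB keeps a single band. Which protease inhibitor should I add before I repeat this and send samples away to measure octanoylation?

This pattern arises when LipB converts apo-GcvH into octanoyl-GcvH, which migrates faster on 12% SDS-PAGE. Your new band is very probably the product, so hold off on the inhibitor.

You would expect an extra 126 Da to move the band imperceptibly upward. However, GcvH is small and acidic, and such proteins bind SDS too poorly for position to be a good guide to mass. Whether the acyl group acts through detergent binding, charge or shape has not been established.

Keep using this gel, since it distinguishes the forms better than a 12% native one. Pipette each time point straight into SDS loading buffer to 1×, add a two-hour endpoint, and load apo and no-enzyme controls alongside. Divide the lower band's intensity by the sum of both GcvH bands to estimate conversion, and calibrate with known mixtures before quoting percentages.

Send the endpoint for intact mass. Octanoylation adds 126 Da, whereas clipping would remove mass, so that measurement settles your protease worry too.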